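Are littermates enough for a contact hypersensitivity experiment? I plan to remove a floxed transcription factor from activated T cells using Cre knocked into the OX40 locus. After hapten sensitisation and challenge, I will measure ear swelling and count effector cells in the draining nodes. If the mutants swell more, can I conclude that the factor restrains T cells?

Best answer: OX40-Cre recombines a Rosa26 reporter in the epidermis and hair follicles of healthy mice, so the ears you measure may also lack your factor in keratinocytes. Littermates cannot separate that from a T cell effect. Node counts cannot either: when this driver deletes IKK2, even wild-type T cells become activated and accumulate in the skin-draining nodes of mutant hosts.

Before applying hapten, sort keratinocytes, T cells and B cells from healthy Cre-positive mice and Cre-negative littermates. Run quantitative PCR for the deleted and intact alleles. Deletion in B cells or Cre-negative animals suggests germline recombination, which a band from an ear punch cannot establish.

Should keratinocytes carry the deletion, start by trying mutant marrow in irradiated Cre-negative hosts. Add control marrow and the reverse transplant of wild-type marrow into mutants, then challenge all groups. Extra swelling that travels with the donor implicates marrow-derived cells, which need not be T cells.

Go ahead with littermates alone only if the non-T cells of skin and draining nodes remain unrecombined.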